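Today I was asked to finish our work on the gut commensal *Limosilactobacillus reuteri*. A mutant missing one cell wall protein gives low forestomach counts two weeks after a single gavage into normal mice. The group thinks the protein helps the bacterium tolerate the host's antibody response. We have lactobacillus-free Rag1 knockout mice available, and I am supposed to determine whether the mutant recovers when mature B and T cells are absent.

I should test both strains in the Rag1 knockouts at our regular gavage dose and at least one tenfold dilution before committing to a large experiment. With only the regular dose, matching counts would be ambiguous. The protein might be unnecessary without lymphocytes, or I might have delivered enough cells for a poorly adhering strain to fill the available space in a forgiving host. One dilution step can turn apparent recovery into a large deficit.

The support for this comes from limited *Borrelia* work, and a ceiling on burden is only the likely explanation. I must find the informative doses for our organism myself.

From the pilot, I want a dose where the parent colonizes consistently, plates far above the detection limit, and outnumbers the mutant. I'll verify that in a new cohort of roughly ten mice per group, with a complemented mutant to tie the effect to the gene. My write-up will list the whole range, including if nothing separates the strains.

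The group will also ask how much immunity contributes. For that, normal and knockout mice must receive matching doses. Within each host I'll subtract the mutant's mean log10 count from the parent's, then test the strain-by-host interaction dose by dose. Blank mutant plates will give me only a minimum gap.

Timing offers another check. I'll plate forestomachs from normal mice in the first few days, since a deficit that early would precede a new adaptive response. I'll measure antibodies later too, though their absence is weaker evidence of failed establishment for a gut commensal.

Any confirmed deficit in the knockouts means the protein has a job beyond coping with adaptive immunity, even if it does that as well. Our hypothesis becomes credible if the strains stay level near the parent's minimum colonizing dose and diverge in normal mice as the response develops.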